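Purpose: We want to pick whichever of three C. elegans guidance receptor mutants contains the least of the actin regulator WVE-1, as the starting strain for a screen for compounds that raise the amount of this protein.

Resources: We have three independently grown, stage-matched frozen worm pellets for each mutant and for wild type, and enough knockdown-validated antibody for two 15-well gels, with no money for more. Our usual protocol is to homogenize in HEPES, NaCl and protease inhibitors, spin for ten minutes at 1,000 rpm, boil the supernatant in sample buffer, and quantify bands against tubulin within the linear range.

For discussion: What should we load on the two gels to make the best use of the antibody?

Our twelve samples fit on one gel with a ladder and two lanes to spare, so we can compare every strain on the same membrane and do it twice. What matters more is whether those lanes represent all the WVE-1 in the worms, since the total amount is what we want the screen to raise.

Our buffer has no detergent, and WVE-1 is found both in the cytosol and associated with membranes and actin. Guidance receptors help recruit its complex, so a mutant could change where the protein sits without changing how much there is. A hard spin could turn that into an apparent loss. Can we be sure that a gentle one would not? Without detergent, large sheets of membrane, nuclei and pieces of cytoskeleton can settle even at low speed, taking bound protein with them. We have never measured how much WVE-1 goes into that pellet, so we cannot assume that the share is small or equal across strains. If one mutant sends more of it there, its supernatant would look depleted despite a normal total. Tubulin need not partition in the same way, and every replicate would repeat the error.

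Leaving out the spin removes that risk and costs no antibody. We should boil each frozen sample directly in SDS sample buffer, shear it until the tissue has dissolved, and load the uncleared lysate. Each gel gets all twelve samples, a ladder and two dilutions of pooled lysate to confirm that this preparation is still in the linear range. We then express WVE-1 over tubulin relative to wild type on each gel, average the two readings, and pick the mutant with the lowest total across its three cultures.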